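Dried blood cards are meant to preserve the metabolite NAD+ for later measurement. I read that it declines on the cards, yet can climb in their water extracts even in the freezer, probably because enzymes survive drying and make it from related compounds. A deficient donor could thus look normal.

A second method warns that mouse blood on ice can lose most of its arginine within a couple of hours, probably as arginase turns it into ornithine. Tubes change unevenly, so no fixed correction works. In both accounts, a treatment trusted to preserve the sample lets it go on reacting.

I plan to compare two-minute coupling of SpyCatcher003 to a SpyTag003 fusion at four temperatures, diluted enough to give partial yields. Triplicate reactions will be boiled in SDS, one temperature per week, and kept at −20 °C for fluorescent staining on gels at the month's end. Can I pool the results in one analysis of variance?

My samples would spend different times with their reactants unseparated, and any residual activity would favour product most in the oldest. Boiling and freezing are my equivalents of drying and ice, the catcher stands in for the enzymes, and conjugate is my ornithine. Since storage time tracks reaction temperature, the analysis could mistake one for the other.

With the original SpyCatcher, coupling apparently can continue after boiling in SDS, possibly through refolding. I can only suspect this of my variant in the freezer, so I'll check first. I'll split an incomplete reaction and run replicate aliquots fresh and after a month, including thawing. I'll treat a mixture of separately denatured partners identically. I'll pool stored samples only if fresh and stored values agree within replicate variation and that mixture shows negligible conjugate. Otherwise, each week's samples go straight from heating onto a gel, with the same unreacted reference.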